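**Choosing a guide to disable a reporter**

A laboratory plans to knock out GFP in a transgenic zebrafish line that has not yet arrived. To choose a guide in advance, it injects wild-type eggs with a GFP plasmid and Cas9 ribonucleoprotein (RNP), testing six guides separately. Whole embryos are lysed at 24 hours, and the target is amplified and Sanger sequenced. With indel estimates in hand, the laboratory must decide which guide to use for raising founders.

These estimates cannot yet support that decision. Cas9 cutting and repair occur mainly in nuclei, whereas much injected plasmid appears to remain unedited in the cytoplasm. If a fraction f of amplifiable plasmid is nuclear and the rest is unedited, observed editing equals f × nuclear editing. A useful guide can therefore fall below Sanger detection.

The assay should be repeated on isolated nuclei. Inject 10 pg of plasmid into the cell, then about 3 fmol of RNP into the yolk, twice the dose for ranking genomic guides. At 24 hours, homogenize 20 dechorionated, washed embryos in ice-cold isolation buffer. Working at 4°C, pellet at 10,000 × g for 8 minutes. Resuspend, underlay with 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat the cushion, digest the pellet with proteinase K, heat-inactivate, amplify and analyze with TIDE.

Choose the guide by relative activity at equal doses. Evidence for this approach is limited and f is unknown, so test the first supernatant to see whether the nuclei were enriched for edited copies.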